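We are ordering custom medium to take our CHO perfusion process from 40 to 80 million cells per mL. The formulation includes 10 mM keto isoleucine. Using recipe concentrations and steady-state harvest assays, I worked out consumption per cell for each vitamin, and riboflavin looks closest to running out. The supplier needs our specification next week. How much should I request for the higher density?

Your specification must separate what cells consume from what never reaches them. Keto isoleucine at that concentration can cost fresh medium something like half to two thirds of its riboflavin. Your calculation treats this as cellular demand, which you would then wrongly double with density. Thiamine should need no similar allowance, since its adducts leave the pool nearly intact.

First, assay riboflavin in finished medium with and without the keto acid, using an isotope-labeled standard. Include the actual reactor inlet early and late in a bag's life. My estimate is weakly supported, so keep it out of the specification.

Next, incubate medium without cells under process conditions to estimate L, the chemical loss per vessel volume per day. Obtain uptake from q = [D × (measured inlet − harvest) − L]/Xv, where D is perfusion rate and Xv is viable cell density.

The inlet concentration you need is then the desired residual + (q × new Xv + L)/new D.

Before ordering, fortify a small batch and confirm that it delivers this concentration after storage, because added riboflavin may disappear too. Recheck q with that batch, as better-supplied cells may consume more.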